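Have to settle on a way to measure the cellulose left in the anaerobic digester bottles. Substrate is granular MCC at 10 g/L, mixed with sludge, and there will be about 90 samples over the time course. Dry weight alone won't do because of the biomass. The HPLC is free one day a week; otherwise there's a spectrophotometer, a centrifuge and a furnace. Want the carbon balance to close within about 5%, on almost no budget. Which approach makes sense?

I'd use acetic-nitric (Updegraff) digestion followed by weighing and ashing. It removes most biomass, costs little, and frees the HPLC for volatile fatty acids.

1. Sacrifice whole bottles if possible, because MCC settles fast and sampling will be your largest error. Otherwise, withdraw 10 mL through a wide bore while stirring vigorously.
2. Centrifuge, and freeze the pellet and supernatant separately for batch processing.
3. Heat each 10 mL sample's pellet with 10 mL of reagent (ten volumes of 80% acetic acid to one of concentrated nitric) for 30 minutes in a boiling bath, loosely capped in a fume hood.
4. Wash thoroughly with water, dry in a crucible at 105 °C, weigh, ash at 550 °C and reweigh. The loss is cellulose, at 44.4% carbon.
5. Subtract matching sludge-only blanks.

First, test sludge spiked with 1, 5 and 10 g/L MCC, aiming for recovery within about 3%. If blanks are high or late residues fall below about 10 mg, dissolve the washed residue in 67% sulfuric acid and use anthrone instead. Two-stage acid hydrolysis with HPLC glucose is more specific, and useful for cross-checking a few samples. Check either sulfuric acid method on a weighed portion of your own MCC, since some granular grades dissolve incompletely in an hour and read low. If yours does, try ball milling and four hours in 72% acid at room temperature, then recheck recovery.

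Closing within 5% also requires methane, carbon dioxide, dissolved inorganic carbon and new biomass. Acidify sacrificed bottles while sealed to release the dissolved carbon dioxide, which is easily missed.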